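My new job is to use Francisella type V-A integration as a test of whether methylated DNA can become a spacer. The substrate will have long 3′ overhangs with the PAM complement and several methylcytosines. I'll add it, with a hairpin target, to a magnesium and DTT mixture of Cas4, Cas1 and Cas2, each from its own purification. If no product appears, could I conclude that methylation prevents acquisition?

I'd be reading an absence at the end of two linked reactions whose enzymes share a tube from the outset. Should one enzyme hold the other back, every substrate fails, and whatever I happened to vary takes the blame.

Here the chain runs from Cas4 trimming to Cas1–Cas2 integration, and the blame would fall on methylation. Yet unmethylated DNA would give an empty lane too, so I could conclude nothing.

Cas1 from a separate preparation stops this Cas4 cutting, despite its activating role in some type I systems. It might bind Cas4 or protect the DNA. Either way, I need to trim before Cas1 goes in. I'll use an unmethylated twin to find a Cas4 treatment that leaves stable, shortened DNA, starting from 5 µM for 30 minutes at 18 °C. Both substrates will get that treatment, followed by 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. A blank will implicate methylation only if the twin integrates in that staged reaction.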